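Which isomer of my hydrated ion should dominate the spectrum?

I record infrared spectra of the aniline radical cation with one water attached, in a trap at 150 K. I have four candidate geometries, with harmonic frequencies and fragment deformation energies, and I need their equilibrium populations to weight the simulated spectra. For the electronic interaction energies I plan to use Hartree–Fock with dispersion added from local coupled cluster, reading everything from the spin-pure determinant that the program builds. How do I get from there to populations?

Change one thing first: take the Hartree–Fock interaction energy from the unrestricted (UHF) calculation. Your method, HFLD, needs the spin-pure determinant only for dispersion. For aromatic radical cations with water, using it for everything can add several tenths of a kcal/mol of error, which need not cancel between isomers. At 150 K, an error of 0.5 kcal/mol in a gap changes a population ratio about fivefold.

You may have heard that UHF is bad for such ions. That holds for MP2, but it is no guide to HFLD.

1. For each isomer, run UHF on the complex, the cation and water, all in the complex's basis. Calculate ΔE_UHF = E(complex) − E(cation) − E(water).
2. Compute dispersion using quasi-restricted orbitals (QROs), and set ΔE_int = ΔE_UHF + E_disp.
3. Use TightPNO with TCutPNO = 10⁻⁸, and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. Check that virtual orbital localization succeeds, and do not extrapolate the pair natural orbital space. Cheaper settings can blur the gaps you need.
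4. Look at ⟨S²⟩ for every complex and cation fragment. If contamination is strong, also calculate totals with QRO and restricted open-shell reference energies, since these may then do better. A deviation of about 0.2 from 0.75 is a rough warning sign.
5. Check the lowest two isomers against DLPNO-CCSD(T), especially if the references disagree. UHF's advantage rests on limited evidence, and its cause is unsettled. If a local energy decomposition shows a large nondispersive term, use the full method, because no reference choice repairs that.
6. Add deformation energy and zero-point, thermal and entropic corrections to each ΔE_int to obtain G_i, accounting for symmetry.
7. Calculate p_i = exp(−G_i/RT) / Σ_j exp(−G_j/RT), with RT = 0.298 kcal/mol, and weight your spectra by p_i.

Finally, move each gap by a few tenths of a kcal/mol. If the leading isomer changes, report that the calculation cannot distinguish them.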